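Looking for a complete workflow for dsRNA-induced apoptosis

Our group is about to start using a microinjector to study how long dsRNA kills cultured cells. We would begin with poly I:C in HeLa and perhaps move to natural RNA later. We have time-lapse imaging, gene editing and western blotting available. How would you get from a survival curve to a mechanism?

Knock out PKR and TRIF, separately and in the same cells, and compare all three lines with the parent. A search confined to cytosolic sensors overlooks TRIF because it serves endosomal TLR3, yet HeLa cells need it as well as PKR for the full, fast response.

1. Inject poly I:C at 1 µg/µl, with PBS controls, and film the cells. Nearly all parental cells die, mostly inside six hours. Killing is inefficient without PKR, reduced without TRIF, and absent without both.

2. Drive each pathway independently. Put a gyrase B–PKR fusion into PKR knockout cells and apply vehicle, 10 nM coumermycin A1, 5 µg/ml poly I:C in the medium, or both stimuli. Track survival for 12 hours. External RNA kills few cells, which could fool you into dismissing TRIF. PKR activation kills around half, and the pair kills almost all. Removing TRIF abolishes that synergy.

3. At 3 hours, blot both cFLIP isoforms and cleaved caspase 8. Loss of cFLIP is at least part of how PKR makes TRIF lethal. Expect cFLIP knockdown to sensitise cells to external RNA, and overexpression to rescue some doubly treated cells.

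4. Pretreat for six hours with 20 µM chloroquine or 20 mM ammonium chloride, then inject. These acidification inhibitors reduce death. Stain stress granules to verify that PKR remains responsive.

5. Compare TLR3 and TRIF knockdowns. The sensor is unsettled, since the drugs could act through side effects, so require matching protection before naming TLR3.

6. Release an equal RNA dose next to PBS-injected cells and score nuclear IRF-3. You need this leakage control before arguing for transfer out of the cytosol.

Injected natural long dsRNA kills just as quickly, but its reliance on TRIF is not established. When you switch RNA, begin again with the same four genotypes.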